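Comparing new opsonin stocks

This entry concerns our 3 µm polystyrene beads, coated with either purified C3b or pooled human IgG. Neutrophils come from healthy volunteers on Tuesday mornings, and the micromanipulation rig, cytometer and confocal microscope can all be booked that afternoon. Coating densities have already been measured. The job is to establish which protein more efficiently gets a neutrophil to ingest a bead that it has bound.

Most newcomers would pipette beads onto held cells and count engulfments. That can make C3b look as good as IgG, although bound C3b beads enter less often in suspension. Book the rig only for mechanics.

1. Use beads covalently tagged with an Atto647 oligonucleotide, at matched opsonin densities, so that dose cannot explain differences. Include unopsonized controls.
2. Shake ten beads per cell, serum-free, at 37°C for 10–25 minutes. Free mixing matters most, because contacts must form unaided. Titrate coatings below saturation, which masks differences.
3. Chill to halt uptake, then split. Add buffer or complementary BlackBerry Quencher oligonucleotide (1 µM final) to darken outside beads. Fix after ten minutes on ice.
4. Measure background-subtracted cytometer means for all neutrophils, quenched (Q) and unquenched (U). Avoid percent positive, since one ingested bead keeps a cell bright.
5. Rank within donors by (Q/U − r)/(1 − r), where the free beads' quenched-to-unquenched ratio, r, corrects for incomplete quenching. This assumes ingestion leaves brightness unchanged.
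6. Inspect cells by confocal microscopy to verify bead location.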